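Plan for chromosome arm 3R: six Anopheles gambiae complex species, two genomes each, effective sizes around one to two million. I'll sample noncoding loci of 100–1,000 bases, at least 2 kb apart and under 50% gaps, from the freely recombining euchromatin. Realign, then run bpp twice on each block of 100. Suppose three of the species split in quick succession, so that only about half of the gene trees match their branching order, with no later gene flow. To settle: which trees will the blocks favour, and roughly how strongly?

For three species, the probability that a gene tree matches the species tree is 1 − (2/3)exp(−T), where T is the internal branch in units of 2N generations. A match rate of one half gives T of about 0.29, with each alternative occurring a quarter of the time. A block therefore holds about 50 matching genealogies against 25 for each rival, a lead of about three standard deviations.

That calculation assumes independence, and loci only 2 kb apart might share genealogies. Taking a rough recombination rate of 10⁻⁸ per base per generation, 4Nr across that gap is about 80–160. Substantial correlation requires values nearer 1–10, so recombination or ancestral population size would have to be at least tenfold lower. That could happen near centromeres or between inversion arrangements, but is unlikely across freely recombining 3R euchromatin. The same arithmetic implies some recombination within loci, which blurs genealogies and can bias times and population sizes, but favours neither wrong topology.

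The more relevant limit is that short loci reveal their genealogies imperfectly. With ancestral diversity of roughly 0.01–0.02, the internal branch represents about 0.0015–0.003 substitutions per site, or around one mutation in a typical locus. Individual gene trees will be poorly resolved, but bpp integrates over that uncertainty and pools the evidence. A rough effective lead of two standard deviations is plausible.

Most blocks should therefore favour the true branching order, roughly 80–95% of them, depending on locus length and diversity. Posteriors for that clade will often exceed 0.9, with weaker values in less informative blocks. The remainder should be scattered along the arm and divided about equally between the two alternatives, usually with modest support. Duplicate runs should agree, and the arm as a whole should identify the true order decisively. Half the gene trees matching does not mean only half the blocks will.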